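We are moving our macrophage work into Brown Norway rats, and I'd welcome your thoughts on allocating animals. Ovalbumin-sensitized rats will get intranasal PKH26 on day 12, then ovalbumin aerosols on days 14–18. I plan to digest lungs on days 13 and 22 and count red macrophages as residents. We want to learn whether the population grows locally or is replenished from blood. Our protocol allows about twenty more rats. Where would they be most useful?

Put the extra rats into the aerosol week, and check whether their dendritic cells carry dye. In allergic mice, these cells can become positive temporarily, perhaps by eating labeled cells. If they stray into a macrophage gate, you overcount residents. Days 13 and 22 could both miss this, as could saline animals on any day.

1. Harvest on day 15 and again on day 18 or 19, aiming to cover the greatest macrophage turnover. Each time, take four labeled ovalbumin rats, four labeled saline rats and one undyed ovalbumin rat to define autofluorescence in inflamed lung.

2. Use one panel, validated in rats, at all harvests. Identify dendritic cells, monocytes, eosinophils, neutrophils, and alveolar and interstitial macrophages before displaying PKH26. CD11c, CD11b and MHCII overlap between dendritic cells and macrophages, so add a discriminator such as CD68, which should be lower in dendritic cells.

3. Record each population's labeled count and divide it by that population's total. Keep both numbers, since the dendritic cell pool may shrink as challenges start. Dye-free monocytes and granulocytes do not clear the dendritic cells.

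4. Use day 13 to establish efficiency in each macrophage compartment. Substantial interstitial labeling does not mean the instillation failed, although you should check that gate for alveolar contamination.

5. Compare later fractions with those starting values. More macrophages with an unchanged fraction suggests local division, which Ki67 can support. A declining fraction could reflect either recruitment or dye dilution.

6. Accept specificity if the other leukocytes stay close to controls during the aerosols. If dendritic cells light up, repeat the macrophage analysis with tighter exclusion and seek independent evidence of residency.

The evidence is thin and comes from mice, and engulfment is only a proposed explanation. Your own harvests must establish how much uptake occurs in rats, and a single clean day will not settle it.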